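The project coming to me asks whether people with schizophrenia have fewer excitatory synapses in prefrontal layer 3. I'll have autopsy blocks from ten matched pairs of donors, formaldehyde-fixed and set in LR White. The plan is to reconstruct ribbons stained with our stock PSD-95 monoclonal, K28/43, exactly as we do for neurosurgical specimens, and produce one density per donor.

Copying our protocol won't protect me. K28/43 gives no specific labeling in autopsy cortex even with identical processing, and the reason is unknown. Near-empty images would tell me nothing about schizophrenia. I'll first run a donor ribbon beside a good surgical ribbon, using our clone, an independent PSD-95 antibody and synapsin staining to identify real synaptic puncta. Failure of both PSD-95 antibodies sends me back to preservation and processing. If ours alone fails, I'll screen siblings K28/37, K28/74 and K28/77 on donor tissue and use one working clone throughout.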